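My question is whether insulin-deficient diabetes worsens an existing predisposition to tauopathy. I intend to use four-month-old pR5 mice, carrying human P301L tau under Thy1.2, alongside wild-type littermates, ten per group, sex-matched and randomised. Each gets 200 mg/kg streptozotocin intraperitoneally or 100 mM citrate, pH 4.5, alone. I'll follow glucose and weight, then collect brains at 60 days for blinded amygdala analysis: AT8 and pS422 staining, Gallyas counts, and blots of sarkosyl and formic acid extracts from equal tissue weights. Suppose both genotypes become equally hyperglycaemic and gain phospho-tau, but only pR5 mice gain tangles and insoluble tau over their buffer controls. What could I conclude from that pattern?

Your buffer-treated pR5 mice show how much pathology the transgene produces by about six months, so any excess reflects treatment. Equal hyperglycaemia and increased phospho-tau in the wild types show that they received a comparable insult and responded. Agreement between Gallyas counts and insoluble tau would establish aggregation beyond a change in phospho-epitopes.

One concern is direct streptozotocin toxicity to neurons. Given intraperitoneally, however, it is short-lived, enters the brain poorly and depends largely on GLUT2 for uptake, making diabetes a much likelier cause of changes at 60 days. Another is that severely diabetic mice can become hypothermic, which slows tau dephosphorylation. This could contribute appreciably to phospho-tau in both genotypes, so record body temperature and avoid cooling under anaesthesia. Brief cooling at collection would not create tangles, though, and chronic cooling would be one route by which diabetes acts.

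You could conclude that streptozotocin-induced, insulin-deficient diabetes worsens tau pathology in the predisposed amygdala, while the phosphorylation it induces in normal mice is insufficient to produce detectable aggregation within 60 days. That answers your question. The predisposition here is the transgene as a whole, so the result would not separate the P301L mutation from human tau overexpression. It would also leave open whether insulin loss, high glucose or their consequences drive the effect, and whether the added phosphorylation itself causes the aggregation.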